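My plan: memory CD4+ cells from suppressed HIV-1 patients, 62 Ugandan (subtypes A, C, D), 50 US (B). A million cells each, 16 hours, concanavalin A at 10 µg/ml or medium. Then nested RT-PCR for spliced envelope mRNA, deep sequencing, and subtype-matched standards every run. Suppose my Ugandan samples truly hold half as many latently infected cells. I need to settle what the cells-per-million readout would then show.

Let's start with what we physically count: reads from spliced envelope RNA, converted to cell equivalents. These depend on infected cell number, the fraction induced and the RNA made per cell. Without inducible virus, we would see stimulated wells no higher than medium. Proviral DNA should add little to a splice-selective assay.

Could concanavalin A work differently between cohorts? Subtype promoters and immune histories differ, and we would need twice the induction in Ugandan cells to erase the gap, or half to mimic it with equal reservoirs. But this is a strong, broad stimulus acting through host pathways to which all these subtypes respond. Modest differences are plausible, while a cohort-wide twofold shift is unlikely. Activation markers would reveal a gross disparity.

Could primer mismatches hide Ugandan RNA? That could be a large effect, but our subtype-matched standards correct the systematic part, leaving mostly donor-to-donor scatter.

We should therefore expect the Ugandan readout to average about half the US value, for example 20 against 40 cells per million, with overlapping individual results. We would report that as a roughly twofold smaller inducible reservoir, since one stimulation reveals only part of the latent pool.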